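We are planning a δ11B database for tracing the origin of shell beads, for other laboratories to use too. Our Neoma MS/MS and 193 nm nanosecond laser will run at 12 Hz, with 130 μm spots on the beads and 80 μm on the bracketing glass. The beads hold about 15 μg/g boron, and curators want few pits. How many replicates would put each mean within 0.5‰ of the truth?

Best answer: Counting replicates assumes that the errors are random, but your objects and calibrant get different treatment. Any resulting offset repeats in every measurement and never averages away.

With this equipment, a carbonate beam wider than the glass's drives δ11B upwards, despite the decrease familiar from older instruments and loading models. Your entries would be too heavy, and other laboratories could match beads to the wrong source.

First put beads and glass at one diameter, within 10 μm, whatever their ablation rates, with equal fluence, repetition rate and mode. Try 80 μm, looking for roughly 40 mV of 11B on 10^11 Ω amplifiers. Verify accuracy on a similar carbonate standard and take its standard deviation, s, in ‰. Then budget roughly (2s/0.5)² pits per bead at that shared diameter.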